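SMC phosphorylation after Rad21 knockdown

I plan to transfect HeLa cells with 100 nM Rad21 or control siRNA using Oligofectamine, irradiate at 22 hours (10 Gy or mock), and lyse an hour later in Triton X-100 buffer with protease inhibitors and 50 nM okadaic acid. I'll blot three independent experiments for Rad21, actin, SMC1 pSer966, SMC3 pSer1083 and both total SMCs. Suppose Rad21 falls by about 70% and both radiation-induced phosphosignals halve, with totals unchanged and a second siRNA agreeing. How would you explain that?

Rad21 closes the SMC1–SMC3 ring and is needed for its stable association with chromatin. The SMC proteins can persist as a heterodimer without it, so depletion could reduce their access to ATM at breaks without reducing their abundance.

Triton lysis works best for soluble proteins, whereas much cohesin is bound to chromatin and can be lost in the pellet, depending on salt and shearing. To create this result artificially, knockdown would have to move about half of the recoverable phosphorylated SMC into that pellet. Loss of Rad21 should instead release SMC proteins and make them easier to extract. The unchanged totals also argue against a large recovery difference. Incomplete extraction could affect the exact percentage, but is an unlikely explanation for the decrease.

A cell cycle shift is another possibility, because cohesin depletion can delay mitosis. However, ATM responds to 10 Gy throughout interphase. Halving the signal would require roughly half of the responding cells to enter an essentially unresponsive state, or still more if the differences between phases were modest. At 22 hours, only about one HeLa cycle has elapsed, with Rad21 declining during that time and 30% still remaining. Such a large redistribution is unlikely.

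The best explanation is that efficient radiation-induced phosphorylation of SMC1 Ser966 and SMC3 Ser1083 depends on Rad21, most likely because ATM preferentially acts on these proteins within assembled, chromatin-associated cohesin. Unchanged totals indicate less phosphorylation per recovered protein, and the second siRNA makes an off-target effect unlikely. Residual Rad21, including that in poorly transfected cells, readily accounts for the remaining signal. The blots do not separate a need for assembly from a need for chromatin loading, or formally exclude weaker ATM signalling overall. Normal induction of ATM pSer1981 and Chk2 pThr68 would place the defect more firmly at cohesin itself.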